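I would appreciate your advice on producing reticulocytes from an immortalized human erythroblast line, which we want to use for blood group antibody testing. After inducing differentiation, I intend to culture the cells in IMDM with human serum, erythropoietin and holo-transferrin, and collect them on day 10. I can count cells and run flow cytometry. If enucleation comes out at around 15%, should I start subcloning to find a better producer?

Test the base medium before you invest in subcloning, because a low figure in one medium does not show the line's limit. Erythroblasts from adult blood mononuclear cells give more cells and about double the day 8 enucleation in human plasma-like medium (HPLM) compared with IMDM. That benefit is not established for immortalized lines, so yours needs a direct test.

Induce a single batch and share it between IMDM and HPLM. Keep the serum, erythropoietin, holo-transferrin, density and feeds the same. On days 8 and 10, measure the CD235a-positive, DRAQ5-negative fraction and confirm it on cytospins. Multiply it by the cell count, with extruded nuclei under 7 µm excluded, to get your yield.

Let day 10 decide. Even in primary cells, it is unclear whether HPLM improves final enucleation or simply brings it forward. You will also need to check antigen expression separately.

If both media disappoint, examine the supplements and the line, including subclones. If HPLM repeatedly yields more on day 10, switch to it.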